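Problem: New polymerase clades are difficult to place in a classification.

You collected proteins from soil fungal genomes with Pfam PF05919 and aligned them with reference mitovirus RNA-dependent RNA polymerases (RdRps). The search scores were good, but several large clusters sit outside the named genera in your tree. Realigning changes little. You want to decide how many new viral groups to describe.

Cause: Clusters like these can arise when a search collects reverse transcriptases (RTs) and the tree offers them only viral neighbours. The alignment used to train PF05919 has included RT relatives, which are common in fungal mitochondrial introns. They can earn good scores and then group together like a new viral lineage. A stricter threshold will not reliably remove them.

Remedy: Return to the profile's source alignment and infer its phylogeny. Mark the RdRp and RT branches using proteins whose functions or domains are established. When both are represented, turn each set into its own profile and run all your candidates against the pair. Carry forward only those with a higher bit score for RdRp. Hold back close calls, judging closeness from known RdRps and RTs left out of training. An RT-free release can stay whole, but candidates still need checking against RTs.

Verification: Remove survivors that BLAST or PalmScan identifies as RT-like, and seek at least two further signs of RdRp identity, such as core motifs and structural similarity. Redraw the tree with RT references included. Consider describing only clusters that still fall with viral RdRps.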